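This method is for finding viruses and counting infected plants by pooled small RNA sequencing of field samples. In annual and perennial grass weeds, sequencing alone underestimates occurrence: even at tens of millions of reads per library, it can miss more than half of the detections that RT-PCR makes in the same pools. A pool in which most plants test positive can give no contigs for that virus, and pools of one species with similar shares of positive plants can differ a thousandfold in viral reads. A strong library therefore cannot set a detection limit for another.

The misses probably arise because some infected plants yield very few viral small RNAs, rather than because healthy plants dilute the pool. Yield depends on both the amount of viral RNA and how actively the host processes it. Silencing might weaken in persistent infections, but the plants may simply hold little virus, and some RT-PCR positives could be insect residue or contamination.

Keep part of each plant's tissue and extract before pooling, and list candidate viruses from all libraries together. One way to flag a candidate is to require any two of the following: at least one contig, over 200 reads per million, and over 60% genome coverage. Reads per million is mapped reads, including duplicates and allowing one mismatch, divided by total sequenced reads, times one million. These cutoffs are a working convention, so also test viruses that meet only one.

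Test every pool for every candidate by RT-PCR, including pools negative by sequencing. Include a positive control and an extraction blank, and sequence the products, because host sequence can give a band of the expected size. Re-extract the plants behind surprising positives, and treat unrepeatable bands as possible contamination.

Then test each plant in the RT-PCR-positive pools. Report positives divided by plants tested, with a binomial interval. This fraction does not estimate field prevalence if plants were chosen for their symptoms, and detecting an insect-associated virus does not show that it replicates in the plant.

Sequencing alone serves for showing that a virus is present, as its positive calls in grasses hold up under RT-PCR. For dicots, symptom-free plants, or total or double-stranded RNA sequencing, keep individual extracts anyway and check sequencing-negative pools by RT-PCR before paying to test their plants separately.

If both methods are negative, report the virus as not detected by either. Without RT-PCR, write "not detected by sequencing; number infected undetermined" rather than zero. By default, discover viruses by sequencing, screen every pool by RT-PCR, and count infections plant by plant in the positive pools.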